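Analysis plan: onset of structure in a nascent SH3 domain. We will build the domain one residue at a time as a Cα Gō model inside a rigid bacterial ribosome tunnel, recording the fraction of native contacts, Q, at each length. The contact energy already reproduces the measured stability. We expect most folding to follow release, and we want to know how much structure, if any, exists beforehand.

Q in a tunnel depends on outward transport as well as folding. Residues added too quickly can inflate Q, apparently by piling up before the chain diffuses away, so late folding does not justify rapid growth. We will time escape after release and distrust addition intervals far below that time. We will run 40 independent trajectories at our candidate interval and 40 at one ten times longer, comparing mean Q and its uncertainty at every length. We will adopt the shortest interval that matches its slower counterpart. Evidence for the bias is thin, so this comparison will decide.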